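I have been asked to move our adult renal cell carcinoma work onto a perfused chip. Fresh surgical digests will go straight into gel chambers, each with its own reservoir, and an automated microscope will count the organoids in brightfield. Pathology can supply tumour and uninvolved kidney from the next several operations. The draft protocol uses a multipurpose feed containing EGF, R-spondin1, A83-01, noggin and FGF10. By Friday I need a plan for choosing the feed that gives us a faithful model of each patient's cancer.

My first thought is to pick whichever feed gives the most objects. But the microscope will count normal tubular organoids too, so I could end up optimising for the cells I least want. Putting a digest on a chip does nothing to remove them.

Nor can I trust the driver mutations to choose for me. They would suggest dropping EGF because VHL is lost, and supplying R-spondin1 and A83-01 because Wnt and TGF-β genes are seldom altered. In practice these cancers usually need the EGF and can spare the other two, which boost normal kidney.

My provisional feed will therefore be Advanced DMEM/F12 plus B27, EGF at 50 ng/mL, N-acetylcysteine at 1.25 mM, nicotinamide at 10 mM and SB202190 at 10 µM. Those are customary amounts. R-spondin1, A83-01, noggin and FGF10 stay out from loading onwards, and Y-27632 goes in at 10 µM for digestion and week one.

I still need to check this under flow:

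1. I will fill reservoirs with either the fully supplemented feed or that feed minus one component.
2. I will load matching cell numbers into separate tumour and normal chambers for every feed, using several patients. If space is tight, I will run more batches, because without normal chambers I cannot see selectivity.
3. On day 14, I will divide each chamber's count by that tissue's fully supplemented count.
4. I will discard components whose absence leaves tumour values around one, giving priority to those that normal kidney misses.
5. I will look through the images myself, since the counter would overlook hollowing, which can follow SB202190 removal.
6. I will passage cells repeatedly in the final mixture, as individually dispensable components may not be dispensable together.

None of this measures competition within one chamber. Before calling a model faithful, I want histology, mutations and copy number compared with the resection, plus serial 3p and VHL checks for clear cell cases. Rare subtypes will need their own panel.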